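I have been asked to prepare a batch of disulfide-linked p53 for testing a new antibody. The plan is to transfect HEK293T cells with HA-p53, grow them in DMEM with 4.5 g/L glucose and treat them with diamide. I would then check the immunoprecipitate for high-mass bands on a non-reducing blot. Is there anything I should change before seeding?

The medium makes me pause, because overexpressed p53 in these cells gives no clear complexes after an H2O2 bolus in high glucose. With peroxide, I would culture them in low glucose first. My oxidant is diamide, though, and it induces the complexes perfectly well at 4.5 g/L. I only need to be prompt, as they peak around 15 minutes and are mostly gone within an hour. I will seed in our usual DMEM, block thiols after 15 minutes of diamide, and keep the batch if its upper bands disappear with reductant.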